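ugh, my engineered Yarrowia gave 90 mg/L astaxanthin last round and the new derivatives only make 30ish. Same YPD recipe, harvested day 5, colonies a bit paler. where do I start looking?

Start by reviving the 90 mg/L parent from its freezer stock and growing it beside three or four derivatives, in triplicate with one batch of YPD. Paler colonies make me suspect the strains, most likely lost pathway copies. If the parent still gives 90, it's the derivatives, and if it also gives 30, look at culture conditions, the assay or the stock itself.

In order of likelihood:

- Pathway copies were lost during transformation or marker rescue. Repeated promoters and rDNA or zeta arrays can recombine, and Cre can delete DNA between leftover loxP sites. Check each gene by qPCR against the parent, because ordinary PCR misses partial copy loss. If copies are missing, rebuild from a verified dark colony.
- The new modification is hurting production. Suspect this if all independent clones drop equally with copy numbers intact. Try a weaker promoter or another locus, with a marker-only control. If marker recycling left them leu2 or ura3, restore prototrophy, which can matter even in YPD.
- The cultures are getting less oxygen or a different peptone or yeast extract lot. The ketolase and hydroxylase both need oxygen, so use baffled flasks at 10 to 20% fill, 28 °C and 220 to 250 rpm.
- Extraction or the standard has drifted, though that wouldn't explain pale colonies. Bead beat and re-extract in dim light until the pellet is colourless, and use a fresh standard.

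While those grow, look at your existing HPLC traces and biomass figures. If all carotenoids are down per gram of cells, check the upstream genes and precursor supply. If beta-carotene has piled up, suspect the ketolase, while extra canthaxanthin points to the hydroxylase. Normal content per gram means it's a growth problem, so sample on days 3, 5 and 7 in case they're just slower.

Also streak the derivatives now. A mix of dark and pale colonies, or sectoring, suggests instability, and picking and freezing the darkest may rescue a good clone without rebuilding.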